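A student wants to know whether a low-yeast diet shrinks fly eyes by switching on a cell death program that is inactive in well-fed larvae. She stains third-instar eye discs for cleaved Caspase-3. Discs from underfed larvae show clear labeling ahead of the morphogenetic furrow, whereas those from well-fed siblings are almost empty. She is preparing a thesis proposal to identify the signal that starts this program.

**1. What would a quick conclusion that the diet starts a new program get wrong?**

It would treat undetected death as absent. Caspase-3 can label induced apoptosis yet miss the normal level, so the diet might be amplifying an existing process. Neither the labeled underfed discs nor additional well-fed discs establish baseline sensitivity.

**2. What should she measure before writing the proposal?**

She should stain both groups with anti-cleaved Dcp-1, initially at 1:200, plus phalloidin to show the furrow. On confocal maximum projections, she outlines the eye field anterior to the furrow and divides its Dcp-1-positive pixels by its total pixels, using the same settings and threshold throughout.

**3. How should she interpret the well-fed discs?**

A band just ahead of the furrow that nearly disappears after combined *reaper*, *hid* and *grim* knockdown would show that progenitors already die there normally. She has to check, because support for this band is limited and findings vary among laboratories. If both markers show little, she can report that observation, but she still has not proved the program inactive.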